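Predictions tuned on one class of things drag other classes toward it. Short polymer chains need far more material to clump coated beads than scaling from long chains suggests, possibly because they penetrate the coating. A dose range chosen by that scaling can miss clumping altogether.

Similarly, a warming chamber adjusted to give ordinary laboratory mice a mild fever overheats the C58/J strain, perhaps because those mice are hyperactive. The cases share a misplaced calibration, though no mechanism.

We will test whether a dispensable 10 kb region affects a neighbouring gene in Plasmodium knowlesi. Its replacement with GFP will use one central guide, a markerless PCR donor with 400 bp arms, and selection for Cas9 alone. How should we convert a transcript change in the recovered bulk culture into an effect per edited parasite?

The conversion needs a rate that we might take from another system, and any such rate will resemble its source too closely.

| Case | Source | Underestimate |
|---|---|---|
| Beads | Long chains | Required dose |
| Mice | Usual strain | Body temperature |
| Parasites | Other organisms | Edited fraction |

We divide the bulk change by the edited fraction, so assuming 1% could inflate the effect more than tenfold.

Editing in P. knowlesi tapers slowly as arms move away from the cut. At 5 kb, expect around 14% with 400 bp arms and 55% with 800 bp. Lengthen the arms to 800 bp before considering another guide, which should roughly quadruple the bulk signal. These estimates are too thinly supported to serve as divisors, so measure each culture's edited fraction at harvest, after recovery, and divide by that.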